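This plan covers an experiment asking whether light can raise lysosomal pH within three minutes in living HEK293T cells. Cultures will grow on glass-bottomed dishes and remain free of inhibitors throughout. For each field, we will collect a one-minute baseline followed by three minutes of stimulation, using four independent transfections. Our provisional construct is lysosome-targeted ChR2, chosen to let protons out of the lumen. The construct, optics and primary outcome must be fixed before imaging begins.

Use lysosomal NpHR3.0, a chloride pump, and stimulate it at 594 nm. ChR2 would acidify these lysosomes despite its proton permeability, because it raises pH only when V-ATPase is blocked. Coexpress mCherry-tagged NpHR3.0 with lysosomal pHluorin and image with dim 488 nm light. The primary outcome will be F/F0 at three minutes, calculated as background-subtracted fluorescence divided by its prestimulation value. Use the lowest effective power. Conclude that pH rose only if pHluorin brightens while identically illuminated cells expressing just the tag and reporter stay flat, and calibrate before stating pH units.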